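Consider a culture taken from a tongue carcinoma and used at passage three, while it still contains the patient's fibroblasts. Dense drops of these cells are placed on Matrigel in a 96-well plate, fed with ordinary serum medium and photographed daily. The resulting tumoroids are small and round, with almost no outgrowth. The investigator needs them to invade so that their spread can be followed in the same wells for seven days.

Adding collagen I seems natural, but it activates the fibroblasts, whose pulling can destroy the gel in about five days. No safe dose is known. Keep the matrix as pure Matrigel at 4 mg/mL and obtain invasion through the medium. Collect DMEM/F12 with 10% fetal bovine serum from cancer-associated fibroblasts at 80–90% confluence, centrifuge it, filter at 0.22 µm, and mix it 1:1 with complete Endothelial Cell Growth Medium 2. Because the evidence covers few patients, watch untreated wells from each isolate for gel retraction throughout the week.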